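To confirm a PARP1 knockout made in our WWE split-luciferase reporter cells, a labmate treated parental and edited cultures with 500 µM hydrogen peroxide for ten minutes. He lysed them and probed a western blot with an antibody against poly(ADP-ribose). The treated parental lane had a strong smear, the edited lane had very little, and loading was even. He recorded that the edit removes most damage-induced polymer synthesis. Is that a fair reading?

Such smears arise when activated PARP1 attaches polymer chains of varied length to proteins, which the antibody then detects. Hundreds of micromolar peroxide would be troublesome if he were measuring these cells' luminescence, which can be suppressed above roughly 50 µM in a half-hour treatment. That would call for less peroxide and a nonbinding mutant control. His measurement came from an antibody, however, so luciferase activity plays no part. The dose is appropriate for blotting, and his reading is fair. He can quantify the smears against the loading control as usual.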